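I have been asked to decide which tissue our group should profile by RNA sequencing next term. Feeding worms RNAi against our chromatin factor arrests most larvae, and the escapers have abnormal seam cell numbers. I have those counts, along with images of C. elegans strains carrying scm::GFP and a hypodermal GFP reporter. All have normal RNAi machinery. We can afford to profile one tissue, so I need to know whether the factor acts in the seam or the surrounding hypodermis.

I need to deplete the factor in each tissue separately, using transgenic hairpins. My instinct says that systemic RNAi will silence both, since they touch. But that could predict near-total seam knockdown where none is visible. A hairpin driven by a dpy-7 promoter, apparently dpy-7syn1, can strongly silence hypodermal GFP and leave the seam bright. I will therefore start in our ordinary background and expect local knockdown.

First, I will choose dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. The native promoter is weakly active in dividing seam cells and might silence them directly, an untested risk that could make us profile the wrong tissue. For the seam, I will use the first intron of srf-3 with a minimal pes-10 promoter.

Next, I will amplify a few hundred base pairs of exon lacking BpiI and Esp3I sites. With one vector entry site per enzyme and non-palindromic overhangs, a single Golden Gate reaction inserts it in both orientations. The order is promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.

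Then I will test each driver with a GFP hairpin against both reporters, picking carriers by a red co-marker. I will fix each tissue's exposure on non-carrier siblings and score every animal's signal as absent, reduced or unchanged.

I cannot skip this. Evidence for seam sparing is thin and qualitative, confinement of seam hairpins has only indirect support, and other labs see spread from other tissues. If the neighbor dims, I will retest in a sid-1 mutant, where recovery indicates transport and continued silencing suggests promoter leakage. New promoters, doses or stages need fresh controls.

Finally, I will target our factor and compare seam counts in carriers and non-carriers, checking that larvae grow normally. If only one driver reproduces the defect, I will recommend profiling that tissue.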